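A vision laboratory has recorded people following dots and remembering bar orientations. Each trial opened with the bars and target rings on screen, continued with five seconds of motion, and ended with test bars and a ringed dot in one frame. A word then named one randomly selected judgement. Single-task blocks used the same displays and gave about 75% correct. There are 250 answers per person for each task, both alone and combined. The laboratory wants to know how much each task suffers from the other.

The usual approach compares each task's accuracy alone and combined. Its flaw appears when tracking sits inside the memory retention interval. Memory must then survive a task that observers may prioritise, so it can bear the whole loss while tracking appears independent. Whether that applies follows from how the answers were generated.

1. Start with the timing. Here the bars and rings appeared together, both probes shared a frame, and the single question came afterwards. Neither task enclosed the other, and no response preceded the scored one. The distortion from nesting is absent, so the ordinary comparison is appropriate.

2. Each answer is right or wrong. With k correct answers out of n, estimate accuracy as p = k/n. Baselines near 75% leave room for a cost to show.

3. Because accuracy is bounded, convert it to log odds: logit(p) = ln[p/(1−p)].

4. Suppose that adding the other task multiplies the odds of success by exp(−C). Taking logarithms gives C = logit(single accuracy) − logit(dual accuracy). For illustration, C = 0.6 takes 75% down to about 62%.

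5. Code T as 0 for tracking and 1 for memory, and L as 0 for single and 1 for dual. For each person, fit logit(p) = a + bT + cL + dTL.

6. Subtracting dual from single gives a tracking cost of −c and a memory cost of −(c + d). The interaction therefore tests whether the costs differ.

7. Report both costs with confidence intervals, and check that individuals agree in direction with the group, since an average can conceal different patterns.

The laboratory can analyse its existing data in this way without changing the experiment. Two reliably positive costs would show mutual interference. They would not identify the shared stage, because the bars and rings could also compete while being encoded.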